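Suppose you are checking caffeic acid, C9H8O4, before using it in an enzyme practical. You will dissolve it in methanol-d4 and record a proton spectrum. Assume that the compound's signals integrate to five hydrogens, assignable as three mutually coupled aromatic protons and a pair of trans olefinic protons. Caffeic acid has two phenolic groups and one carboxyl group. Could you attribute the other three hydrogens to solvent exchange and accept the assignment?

Begin with what contributes to the spectrum. A formula counts all hydrogens, whereas methanol-d4 replaces those on oxygen with deuterium. The compound's remaining signals should therefore obey:

Expected C–H = total H − OH hydrogens − COOH hydrogens.

It follows that the shortfall worth investigating is:

Unexplained H = expected C–H − assigned C–H.

A positive result makes ring assignments unsafe, since an unseen aromatic proton can be read as a substituent. That happens with salvianolic acid O in DMSO-d6, where an aromatic and an oxymethine proton remain hidden until D2O reveals them as broad singlets. A polyphenolic acid with such a deficit in that solvent calls for a few microlitres of D2O in the same tube and another count.

For this sample, expected C–H is 8 − 2 − 1 = 5, and unexplained H is 5 − 5 = 0. Every carbon-bound proton is assigned, and every coupling has its partner. Attribute the other three hydrogens to exchange and accept the trisubstituted ring without a further experiment.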